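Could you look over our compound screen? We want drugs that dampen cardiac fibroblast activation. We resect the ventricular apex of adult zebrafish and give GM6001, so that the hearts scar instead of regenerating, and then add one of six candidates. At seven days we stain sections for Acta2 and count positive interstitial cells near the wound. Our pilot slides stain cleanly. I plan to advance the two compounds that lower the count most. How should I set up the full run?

A ranking based on that count could reward drugs that act on the wrong cells and discard ones that work. Fibroblasts in resected zebrafish hearts activate by inducing postnb and fn1a/b, with no detectable rise in acta2. The extra Acta2+ cells that appear under GM6001 lack a col1a2 fibroblast reporter. I would build the screen this way.

1. Use col1a2 or tcf21 reporter fish, and stain for Acta2 and nuclei. Include an endothelial marker such as fli1a, because endocardium also transcribes col1a2. Remember that tcf21 labels epicardium too.
2. Collect uninjured hearts, and collect the vehicle, GM6001 and GM6001-plus-candidate groups at three and seven days.
3. Check that vascular smooth muscle stains for Acta2, then leave vessel-associated Acta2+ cells out of the counts.
4. Classify roughly 650 cells per heart as reporter-only, Acta2-only, double-positive or negative.
5. Divide double-positive cells by all Acta2+ cells to see how much of your original readout comes from fibroblasts. Expect almost none, but check every group, since a candidate could change this.
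6. Confirm any lack of overlap with a second fibroblast marker or lineage tracing.
7. Rank the compounds by fibroblast abundance and by postnb and fn1a/b expression within fibroblasts. This change matters most, because it determines which drugs you advance.

Describe the cells on your pilot slides as interstitial Acta2+ cells of undetermined identity, and explain that such cells lack a fibroblast reporter in this model. Even "myofibroblast-like" claims too much. The later scar does not show that they contract or deposit collagen, and fibroblasts may contribute to it without Acta2.

The evidence on overlap is limited to one reporter, one nonspecific inhibitor and the first week. Repeat the co-labelling if your follow-up uses later stages, cryoinjury or another way of blocking regeneration.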